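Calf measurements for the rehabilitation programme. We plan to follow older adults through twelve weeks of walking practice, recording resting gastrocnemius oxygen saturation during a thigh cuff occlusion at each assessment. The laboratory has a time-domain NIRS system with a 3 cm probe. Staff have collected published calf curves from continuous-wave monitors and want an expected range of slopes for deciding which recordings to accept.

A range copied from those curves could label sound recordings as cuff failures. Slopes depend heavily on the instrument, and time-domain readings can fall less than half as fast on resting forearm. The size of any calf difference needs checking locally.

1. Build the range from pilot occlusions with this system, probe and age group. Neither another device's curves nor oxygen consumption predicts its output reliably, and greater depth sensitivity does not guarantee a steeper fall.

2. Standardise the site and measure overlying fat, because both affect the tissue sampled.

3. Judge occlusion by loss of the ankle Doppler signal, because that evidence is independent of the slope.

4. Fit the first minute of decline, and fit recovery from release to the baseline crossing, so that visits are comparable.

5. Estimate the lowest reading as baseline minus pilot rate times duration, assuming a steady fall. The time-domain forearm guide of about 4 points per minute is not a calf standard.

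6. Keep each participant on one device, because switching could mimic a training effect.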